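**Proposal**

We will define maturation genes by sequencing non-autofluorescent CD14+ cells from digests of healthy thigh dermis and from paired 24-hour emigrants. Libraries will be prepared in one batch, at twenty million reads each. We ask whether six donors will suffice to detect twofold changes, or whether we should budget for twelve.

**Review**

Before counting donors, note that only one arm requires cells to move. Sampling different parts in each arm creates a bias that replication cannot shrink. Likewise, a shortened replication origin looks stronger when its assay site has shifted nearer the signal's peak.

Here, if nonmigrating cells supply half the digest's RNA, an unchanged migrant-specific gene meets your twofold threshold.

CD14+CD1c− macrophages can remain in dermis while CD14+CD1c+ dendritic cells exit, so sort CD14+CD1c+ cells from both arms. Findings vary among labs, so confirm retention by digesting the cultured tissue. Then pilot the yield of these scarce cells, and base the donor number on the variance from matched sorts.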